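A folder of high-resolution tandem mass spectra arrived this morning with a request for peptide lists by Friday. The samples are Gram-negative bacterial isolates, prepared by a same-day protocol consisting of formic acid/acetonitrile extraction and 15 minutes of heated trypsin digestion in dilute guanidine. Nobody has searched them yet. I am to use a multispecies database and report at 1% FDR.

What would trypsin actually have made in so little time? Much of it could be long fragments with several internal lysines and arginines. If I allow only the usual two missed cleavages, I could lose over half the identifiable peptides, while the survivors would look reassuringly well digested.

So I will first calculate M = z × (m/z − 1.0073) for everything selected for fragmentation, matched or otherwise. A substantial population beyond 3,000 Da would support my concern.

I will begin at five missed cleavages, lift the mass ceiling to roughly 6,000 Da and extend length and charge accordingly. On a few typical files, I will vary only the cleavage allowance from two to five, continuing upward if it still pays. The whole batch gets the smallest value that brings counts close to leveling off.

The new matches must have extra uncleaved sites, scores well above decoys and believable isotope spacing. A gain of around two and a half times is plausible, but that estimate has a slim basis, so I will quote only what these files deliver.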